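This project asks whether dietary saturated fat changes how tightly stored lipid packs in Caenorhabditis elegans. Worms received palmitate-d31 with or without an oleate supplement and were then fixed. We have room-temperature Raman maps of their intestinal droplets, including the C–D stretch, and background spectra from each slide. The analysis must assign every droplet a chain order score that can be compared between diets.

Standards will be dried phospholipid blends spanning DOPC/DPPC-d62 ratios of x = 0–8. Palmitate-rich droplets can give a narrow, ordered band resembling nearly pure DPPC-d62, which palmitic acid-d31/oleic acid blends have failed to match even with their proportions varied.

We will interpolate normalized standards over 2000–2300 cm⁻¹ and fit each droplet as a scaled standard plus background and a linear baseline. Lower x will indicate greater order, and droplets peaking below pure DPPC-d62 will be marked out of range. Because support comes from fixed HeLa cells, we will first verify the match by overlaying worm spectra.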